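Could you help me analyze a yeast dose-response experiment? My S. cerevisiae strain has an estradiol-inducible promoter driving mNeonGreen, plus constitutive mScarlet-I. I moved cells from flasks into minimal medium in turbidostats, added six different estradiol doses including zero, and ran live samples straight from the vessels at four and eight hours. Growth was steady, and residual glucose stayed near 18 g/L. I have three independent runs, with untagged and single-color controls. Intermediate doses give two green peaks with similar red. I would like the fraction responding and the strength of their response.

Use the ordinary per-cell green/red ratio. Two green peaks with similar red would worry me after glucose had been removed or exhausted. Some yeast then become acidic enough to dim mNeonGreen while mScarlet-I keeps fluorescing, and you would need a red reporter divided by forward scatter. Your cells were growing steadily in about 18 g/L glucose and went directly to the instrument, so that cause is absent.

1. Gate on scatter and pulse shape to remove debris, doublets and budding cells. Apply the same gates at every dose.

2. Use the single-color controls to correct spillover and the untagged strain to subtract autofluorescence. Make sure the brightest samples are within the detectors' range.

3. Keep cells whose red signal is clearly above background, and record how many you exclude. A denominator near zero produces meaningless ratios.

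4. Divide corrected green by corrected red for each cell. The constitutive protein accounts for both size and general expression capacity, which makes it a useful reference here.

5. Set a response threshold from the zero-dose sample for each run and time, for example at its 99th percentile. Check that it separates the peaks sensibly. If the whole lower peak shifts with dose, report that shift too and use the valley between the peaks to count the high responders.

6. Report the fraction above the threshold and the median ratio of those cells. A single overall average would blur the difference between more cells responding and each cell responding more.

7. Plot both quantities against dose, keeping the two times separate because the protein may still be accumulating. Calculate uncertainty across your three runs, since those are the independent replicates.

If the two peaks remain in the ratio and recur across runs, read them as a real difference in reporter expression. Your present strain is suitable for the job.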